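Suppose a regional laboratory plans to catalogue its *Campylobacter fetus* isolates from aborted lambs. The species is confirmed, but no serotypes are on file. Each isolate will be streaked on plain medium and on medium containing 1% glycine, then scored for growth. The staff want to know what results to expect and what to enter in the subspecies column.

**1. What produces a positive plate, and which isolates might give one?**

Growth arises when a strain tolerates the glycine under the conditions used. Expect it from subsp. *fetus*, but among mammalian isolates, subsp. *venerealis*, including biovar intermedius, can grow too. Evidence for this is sparse, so no proportion can be predicted. A positive plate alone cannot settle the subspecies.

**2. How should the staff proceed with only culture facilities?**

They should first plate several genotyped controls of both subspecies, intermedius among them, on their own medium with 0, 1.0, 1.1, 1.2 and 1.5% glycine. Inocula should match, and duplicate plates should be read blind. The cutoff belongs in the gap between the two groups' growth limits. Demanding growth above 1.1% for *fetus* is an unproven starting point, and 1% stays if only *fetus* controls grow there.

**3. What goes in the catalogue?**

If the controls separate, enter presumptive names and have consequential ones confirmed genetically. If they overlap or duplicates conflict, enter "undetermined" and send the isolates for genetic typing.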